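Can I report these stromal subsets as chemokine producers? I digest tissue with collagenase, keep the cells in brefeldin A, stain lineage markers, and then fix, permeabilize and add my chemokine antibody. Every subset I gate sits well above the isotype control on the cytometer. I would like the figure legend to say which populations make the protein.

Best answer: Your antibody went in only after permeabilization, so it also sees chemokine captured on the outside. Brefeldin A leaves that in place, and an isotype cannot expose it because the staining is specific. It can exceed half of a subset's signal, though evidence across tissues is thin.

Stain a matched aliquot intact and cold, then fix and permeabilize it. Subtract each aliquot's own background from its median, then take total minus surface for every subset. Report producers only where this approximate internal signal agrees with that subset's transcript levels.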